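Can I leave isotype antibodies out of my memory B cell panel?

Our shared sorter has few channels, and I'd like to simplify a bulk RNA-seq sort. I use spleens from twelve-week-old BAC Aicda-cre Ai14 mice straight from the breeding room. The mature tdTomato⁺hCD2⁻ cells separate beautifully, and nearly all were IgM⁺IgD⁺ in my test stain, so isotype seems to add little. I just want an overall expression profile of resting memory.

Keep IgM and IgD, and sort the double-negative cells within your labeled gate, confirming IgG or IgA if you can. The IgM⁺IgD⁺ majority may be largely naive, and it would dominate your RNA. With a sensitive reporter, slight Aicda expression during development is enough to mark a cell for life. Selecting mature cells simply collects those cells later on.

Results differ between labs, so test this on an analyzer. For each animal, calculate the percentage of T2 cells (CD93⁺CD23⁺IgM-high) that are tdTomato⁺, and divide it by the corresponding percentage of mature non-germinal-center cells. That roughly estimates how much mature labeling comes from development, if labeling holds steady and labeled cells survive normally. Near one, the color hardly enriches for memory, however clean a Cre-negative control looks.

The narrower sort does lose true IgM memory. You can recover some separately by excluding marginal zone cells and requiring CD73, CD80 or PD-L2, while disclosing that the rest is missed. Combine mice if RNA is limiting. Before making libraries, check enrichment by comparing the share of mutated JH4 intron sequences with unlabeled naive and germinal center references.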